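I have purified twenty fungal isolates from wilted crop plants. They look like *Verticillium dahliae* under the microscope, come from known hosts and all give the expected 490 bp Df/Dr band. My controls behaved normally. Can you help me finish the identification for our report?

Call them presumptive for now. *Gibellulopsis nigrescens* can match your isolates in appearance, host and band size, so those three observations can agree and still mislead. *V. isaacii* and *V. longisporum* can amplify too. Sequence every isolate with ITS1/ITS4 and build a tree with authenticated *Verticillium* and *G. nigrescens* references. Report *V. dahliae* for those that group with it and are negative in a controlled A1f/A1r test for *V. longisporum*, which can share its ITS. Cross-reaction rates are poorly established, so try known *G. nigrescens* DNA in your own PCR.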